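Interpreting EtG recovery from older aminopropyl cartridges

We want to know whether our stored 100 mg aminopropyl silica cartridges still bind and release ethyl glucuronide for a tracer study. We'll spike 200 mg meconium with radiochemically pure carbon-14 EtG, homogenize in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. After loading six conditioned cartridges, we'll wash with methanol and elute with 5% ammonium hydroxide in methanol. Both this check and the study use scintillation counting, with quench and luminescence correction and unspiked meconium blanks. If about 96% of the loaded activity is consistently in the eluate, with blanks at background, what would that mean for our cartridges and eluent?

The first thing I'd ask is whether anything other than carbon-14 could produce those counts. Meconium pigments quench, and ammonia can make scintillation cocktail luminesce, so your eluate is an awkward sample. But you correct for both, and unspiked meconium reading at background argues against spurious light. Any leftover quench would tend to lower the eluate counts. Ion suppression, which complicates EtG recovery by mass spectrometry, has no bearing on either this check or your study.

Next, could the label be on something other than EtG? A counter cannot identify molecules, and meconium can contain glucuronidase. However, you start with radiochemically pure material and homogenize it in methanol before adding acetonitrile, leaving little opportunity for enzymatic cleavage. If the label is on the ethyl group, any ethanol released would also leave in the load and wash, so it could not inflate recovery.

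Then there is the age of the sorbent. Aminopropyl phases can lose capacity in storage, while bile acids and fatty acids compete for the remaining sites. Poor binding would send EtG into the flow-through or methanol wash, though, and ammonia too weak to neutralize the amines would leave it on the bed. Finding 96% in the eluate means those losses together amount to only about 4%, with real matrix present. Agreement across six cartridges also makes a lucky result unlikely.

Finally, your denominator is loaded activity, so the figure says nothing about EtG left in the meconium pellet. That would matter if you were quoting recovery for the whole extraction, but for a question about cartridges and eluent it is exactly the right comparison.

So I'd take that result at face value, with high confidence. Your stored cartridges still retain EtG through loading and washing, and 5% ammonium hydroxide in methanol releases it almost completely under these conditions. Use both for the tracer study as you have described.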